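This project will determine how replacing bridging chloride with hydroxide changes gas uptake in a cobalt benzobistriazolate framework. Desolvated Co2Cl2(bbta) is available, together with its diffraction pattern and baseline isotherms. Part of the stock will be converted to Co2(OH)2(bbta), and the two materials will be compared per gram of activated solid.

Uptake per gram falls roughly in proportion to the nonporous fraction of a sample. We will therefore avoid the literature KOH conversion, which can generate substantial Co(OH)2. The chloride will instead receive three 24-hour soaks at room temperature, each in fresh 1 M aqueous ammonia at 1 mL per mg, followed by water washing and activation. This supplies abundant base at low hydroxide concentration. Because outcomes elsewhere are mixed, isotherms will enter the comparison only after chlorine analysis confirms exchange and both diffraction and CHN analysis support purity.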